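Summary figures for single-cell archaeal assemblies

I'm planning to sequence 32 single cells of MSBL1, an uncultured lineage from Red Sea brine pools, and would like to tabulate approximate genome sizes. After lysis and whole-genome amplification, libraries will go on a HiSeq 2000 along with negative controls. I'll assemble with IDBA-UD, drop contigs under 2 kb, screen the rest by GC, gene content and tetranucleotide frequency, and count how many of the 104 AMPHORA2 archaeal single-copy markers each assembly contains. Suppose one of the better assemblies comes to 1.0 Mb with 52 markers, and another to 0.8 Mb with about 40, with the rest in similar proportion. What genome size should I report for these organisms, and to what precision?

The estimate divides assembly length by the fraction of markers recovered. An assembly of 1.0 Mb with 52 of 104 markers gives 2.0 Mb, and one of 0.8 Mb with 40 gives about 2.1 Mb. This assumes that markers are recovered at the same rate as the rest of the genome.

The main concern is that many markers encode ribosomal proteins clustered in operons, while whole-genome amplification loses DNA in blocks. Independent markers would give roughly 10% sampling error at half completeness, and clustering could plausibly double that. One assembly could therefore mislead considerably. However, catching or missing a cluster moves estimates in opposite directions in different cells, and the other assemblies show a similar proportion. That agreement makes a large chance error unlikely.

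Shared biases would survive averaging. Compositional screening can remove real genomic islands, and counting partial genes as present overstates completeness, both lowering the estimate. Conversely, markers absent or unrecognisable in MSBL1, or residual contaminating sequence, would raise it. If ten markers were truly absent, the first estimate would become 1.8 Mb. Moving the answer to 1 or 3 Mb would require a much larger distortion than is likely with conserved archaeal markers and screened contigs. The 2 kb cutoff removes both markers and other sequence, so its effect largely cancels.

The appropriate figure is about 2 Mb, to one significant figure, with a rough uncertainty of 20–25% for an individual better assembly, or about 1.5–2.5 Mb. The table should list assembly length, marker count and completeness (50% and about 38% here), with genome size labelled as an extrapolation. The difference between 2.0 and 2.1 Mb has no biological meaning at this precision.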